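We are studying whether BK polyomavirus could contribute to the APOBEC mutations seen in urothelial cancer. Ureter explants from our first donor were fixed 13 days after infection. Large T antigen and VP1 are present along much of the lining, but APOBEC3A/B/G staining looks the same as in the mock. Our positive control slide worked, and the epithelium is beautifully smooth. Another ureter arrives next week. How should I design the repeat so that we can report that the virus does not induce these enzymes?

Hold off on that conclusion. Heavily infected but undisturbed epithelium is what you would expect before the response begins. APOBEC3 staining develops as the tissue isolates and ejects lytic cells, and repeating day 13 would probably miss it again.

1. Take the new infected and mock explants to roughly day 21. If there is surplus tissue, fix another pair on day 14 to link the result to your first donor.
2. Establish that infection has reached its destructive phase. You need inclusions, nuclear dissolution and apical loss of VP1-positive cells, with the lining around them preserved.
3. Double-stain for VP1 and APOBEC3 at several depths through each block.
4. Report antigen-positive cells, the antigen-negative cells bordering them and faraway cells separately, each relative to mock. The bordering cells usually account for most of the signal.

Three weeks is a workable starting point from sparse evidence, so let the histology tell you whether it suited this donor. An absence of APOBEC3 becomes convincing only when late foci are present and your control slide works. A positive stain would not by itself demonstrate mutagenesis.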